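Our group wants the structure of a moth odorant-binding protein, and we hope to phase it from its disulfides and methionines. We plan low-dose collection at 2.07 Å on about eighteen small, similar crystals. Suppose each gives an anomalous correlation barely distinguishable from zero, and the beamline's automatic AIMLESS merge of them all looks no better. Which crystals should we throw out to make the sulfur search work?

Throw out none yet. First take the unmerged reflections from all eighteen and merge them afresh with phenix.scale_and_merge. If their sweeps vary widely in length, use minimum_datafile_fraction=0.05 in place of 0.30.

A blank automatic merge does not prove that the crystals lack signal. In Ric-8A with little radiation damage, mostly default AIMLESS processing leaves almost no sulfur sites findable, yet Phenix processing exposes roughly nine-tenths of them, even with individually unpromising crystals included. Whether your moth protein will gain as much is an open question, but re-merging is the place to start and costs no beamtime.

Check whether the pooled half-set anomalous correlation rises clearly above zero. Then run SHELXC/D with a cutoff where d″/σ is about 1.3–1.4 and up to 10,000 trials. A detached group with high CCall and CCweak, followed by an interpretable density-modified map, shows that it has worked.

Drop crystals only if a subset proves distinctly better. If the new merge remains weak, extend it with long, low-dose helical sweeps from the best specimens.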